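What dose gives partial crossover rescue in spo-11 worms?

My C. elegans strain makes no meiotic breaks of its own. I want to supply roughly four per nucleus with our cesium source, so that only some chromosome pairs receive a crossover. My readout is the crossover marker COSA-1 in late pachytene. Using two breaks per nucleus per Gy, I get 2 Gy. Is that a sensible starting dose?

Yes, start with 4 / 2 = 2 Gy. That conversion causes trouble when the target is RAD-51 foci one hour after irradiation. Wild-type mid-pachytene nuclei gain only about 0.7 per Gy, a third of the prediction, so doses must come from direct counts (about 12 at 10 Gy and 25 at 30 Gy). Positions also shift by 60 Gy.

You are scoring crossover markers at a low dose, which is the very setting behind the standard yield. Go ahead, and since results vary among labs, check the COSA-1 counts in your first batch.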